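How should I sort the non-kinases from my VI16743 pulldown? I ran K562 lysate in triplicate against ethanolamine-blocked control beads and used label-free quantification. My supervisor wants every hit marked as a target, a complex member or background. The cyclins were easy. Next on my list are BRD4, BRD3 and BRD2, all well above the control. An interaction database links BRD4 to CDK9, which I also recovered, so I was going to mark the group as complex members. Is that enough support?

No. Put them provisionally among the targets, with the note "putative direct binder, probably through its bromodomains; indirect capture not excluded."

A database search will readily offer a partner, and accepting it undercounts direct targets. VI16743 would catch CDK9 whether or not BRD4 was attached. Also, BRD4 holds CDK9-cyclin T through a C-terminal motif that BRD2 and BRD3 do not have. What all three share is a pair of bromodomains, whose pockets can accept kinase inhibitors that look nothing like acetyl-lysine.

Your pattern is a familiar one. VI16743 and linkable SB203580 both enrich the trio, as several unrelated inhibitors do more weakly. For VI16743, though, direct binding is still an inference from enrichment.

To check it, titrate three competitors into separate lysate aliquots. Free VI16743 establishes specificity but strips off targets and passengers alike. A BET bromodomain inhibitor should displace direct bromodomain binders. MgATP or a selective CDK9 inhibitor should remove CDK9 while leaving those binders behind. I would switch to "complex member" for a protein whose curve follows CDK9 under kinase-selective competition.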